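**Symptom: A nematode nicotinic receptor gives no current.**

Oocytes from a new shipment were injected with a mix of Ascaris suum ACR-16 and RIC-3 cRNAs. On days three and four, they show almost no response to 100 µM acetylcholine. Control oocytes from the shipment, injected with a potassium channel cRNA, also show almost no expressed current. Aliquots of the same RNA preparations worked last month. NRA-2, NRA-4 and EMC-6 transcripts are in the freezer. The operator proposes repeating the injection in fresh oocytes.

**Likely cause:** The oocyte batch expresses poorly, and repeating the injection is the right response.

**What else to consider:** Silence can be misleading when several candidate helpers share an injection, because proteins that each rescue a receptor can suppress its current together. That calls for adding each candidate separately to RIC-3 and accepting a mixture only if it outperforms the best single addition. Here RIC-3 was the only helper injected, so there is no pool to take apart. The recipe has already worked, and the failure of an unrelated channel points to something the two groups share.

**Remedy:**

1. Run the cRNAs on a denaturing gel to exclude degradation in storage.
2. Check the volume delivered by the needle, test the clamp with a model cell, and prepare fresh acetylcholine.
3. Inject the unchanged mix and the control into healthy oocytes from another frog.
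4. Record on day three, beginning with the control.

If both groups respond, resume normal work. The extra helper transcripts can stay in the freezer.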